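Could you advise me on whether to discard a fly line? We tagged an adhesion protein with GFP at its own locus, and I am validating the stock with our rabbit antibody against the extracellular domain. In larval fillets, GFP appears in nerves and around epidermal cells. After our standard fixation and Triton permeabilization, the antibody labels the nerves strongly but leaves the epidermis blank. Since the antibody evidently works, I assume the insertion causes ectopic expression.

Keep the stock for now. Staining in nerves does not establish that an antibody works in epidermis. Rat anti-Basigin illustrates this: on tissue fixed first, it labels neurons and neuromuscular junctions yet misses epidermal protein that it detects when applied before fixation. That evidence is qualitative and concerns one antibody, so test whether yours behaves similarly.

Set up four conditions, crossing antibody-first or fixation-first with Tween-20 or Triton X-100. The Basigin antibody reportedly needs Tween, but order is the decisive change for its epidermal signal.

For the antibody-first samples, incubate live fillets for 15 minutes at room temperature, trying 1:100 in saline without detergent. Rinse in PBS three times for 3 minutes, then go straight into 4% paraformaldehyde for 18 minutes, shaking gently. Introduce detergent only afterward, then block and add secondary. Include no-primary controls and hold imaging settings constant.

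If epidermal outlines appear, confirm them in untagged larvae and check that epidermal knockdown removes them. A blank result remains inconclusive, because live labeling cannot reach intracellular protein or inaccessible epitopes.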